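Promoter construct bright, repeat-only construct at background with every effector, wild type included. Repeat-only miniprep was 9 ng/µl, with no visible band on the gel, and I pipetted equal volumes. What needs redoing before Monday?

Redo the repeat-only prep, then the transfection. A reading of 9 ng/µl with no band means there may be almost no plasmid, so equal volumes left those wells with too little reporter. That arm says nothing about your effectors yet.

1. Today, pick three or four colonies into 5 ml cultures with fresh antibiotic. If you need to retransform, use sequence-verified stock and a strain such as NEB Stable or Stbl3 at 30°C, which helps preserve repeats. Allow an extra day.
2. Prep them with the optional nuclease-removal wash, and elute in 30 to 50 µl. Aim for at least 100 ng/µl and a clear band. If yields stay low, check the ethanol in the wash buffer and move to a midiprep.
3. Digest on either side of the repeats to check their length, and send the clone for sequencing.
4. Transfect equal masses, about 100 ng of reporter and 10 ng of Renilla per well of a 24-well plate, in triplicate. Include the promoter construct on the same plate and read at 24 to 48 hours.

If time is short, test just empty vector and wild type on both reporters. Should wild type still fail with good DNA, check that the construct has a minimal promoter and enough repeats. If you can't finish by Monday, report that arm as untested.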